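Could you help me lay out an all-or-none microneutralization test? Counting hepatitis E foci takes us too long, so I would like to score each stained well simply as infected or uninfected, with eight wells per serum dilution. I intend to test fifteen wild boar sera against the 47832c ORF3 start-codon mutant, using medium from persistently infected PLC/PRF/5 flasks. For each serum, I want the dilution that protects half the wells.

Your layout is fine, but the result depends most on how you prepare the virus. PLC/PRF/5 cells release this mutant in a quasi-envelope, even though it lacks the protein that normally recruits capsids for budding. The membrane keeps anti-capsid antibodies from their epitopes. With medium taken straight from the flask, wells become infected even in strongly neutralizing serum, however you score them. Strip the stock just as you would wild type.

1. Clarify the harvest for 7 minutes at 3,220 × g, and put some aside untreated.
2. Bring the rest to 1% sodium deoxycholate, for example by adding 1 mL of a 10% (w/v) aqueous solution to 9 mL of harvest. Incubate at 37°C for 2 hours. The bile salt removes the membrane, and the capsids remain infectious.
3. Spin in a polyethersulfone ultrafiltration unit with a 50,000 molecular weight cutoff for 10 minutes at 3,320 × g, and collect the retained virus. These treatment and filtration settings are a workable place to start.
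4. Titrate the treated stock by endpoint dilution, using the same scoring as in your test. Choose a fixed dose that reliably infects all the virus-only wells. Do not borrow an RNA copy number from a wild-type protocol, because the mutant delivers less infectivity per copy.
5. Combine that dose with fourfold serum dilutions, then incubate, inoculate and stain as you normally do. Include known positive and negative sera, virus-only wells and uninfected cells.
6. Record the fraction of protected wells at every dilution.

Strong sera neutralize stripped virus at dilutions of roughly a thousandfold or more, although protecting a whole well is a stricter criterion than reducing a focus count. Run each serum from 1:10 to 1:10,240 against the deoxycholate-treated stock, and calculate its 50% endpoint by the Spearman–Kärber method.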